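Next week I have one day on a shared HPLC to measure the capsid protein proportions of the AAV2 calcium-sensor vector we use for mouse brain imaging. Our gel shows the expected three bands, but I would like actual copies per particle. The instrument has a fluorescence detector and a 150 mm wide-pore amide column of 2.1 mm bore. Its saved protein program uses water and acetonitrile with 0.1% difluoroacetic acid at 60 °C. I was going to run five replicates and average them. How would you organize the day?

Spend your first hours getting VP1 and VP2 apart, which means turning the column down to about 25 °C. This is a HILIC separation, and cooling strengthens retention and opens the gap between those two proteins. With the saved program, enough VP1 can hide under VP2 to shrink their ratio to around half and swap which looks more plentiful. You could get five matching chromatograms, each with three peaks, and their average would be just as biased.

Before the day, count the tryptophans in each of your three capsid proteins and ask whether the facility can run intact mass spectrometry.

In the morning, equilibrate at 25 °C with the listed solvents. Set the flow to 0.1 mL/min, load at 85% acetonitrile, and take 21 minutes to go from 64.5% to 58.5%. Do not stop recording early, because cool runs elute later. You should see VP3 followed by VP1 and finally VP2. If a bump sits between VP3 and VP1, integrate it by itself, as it is most likely a modified form of VP3.

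Around midday, repeat the injection at 45 and 60 °C, including blanks. The cool setting has been tested only narrowly, so these runs tell you whether it suits this column. Overlap shows itself when VP2 gains about what VP1 loses. Choose the temperature that separates them best, make sure recovery and carryover are acceptable, and re-equilibrate there for your replicates.

In the afternoon, work out copies of protein i as 60 × (areaᵢ/tryptophansᵢ) / Σ(area/tryptophans). Accounting for tryptophan brings VP1:VP2 down by roughly one fifth, though it does nothing for badly divided peaks.

Afterward, submit the leftover sample for MS. From the deconvoluted data, identify each protein's proteoforms, combine their extracted ion areas and rescale to 60 subunits. Regard both sets of numbers as approximate. If the pair never separates and MS is unavailable, record a single value for VP1 plus VP2.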